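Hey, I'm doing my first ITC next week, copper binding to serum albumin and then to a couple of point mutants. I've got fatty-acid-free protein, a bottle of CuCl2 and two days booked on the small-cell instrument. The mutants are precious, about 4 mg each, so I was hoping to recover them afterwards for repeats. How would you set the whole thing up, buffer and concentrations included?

I'd titrate copper into albumin with glycine as a competitor. The N-terminal site binds with roughly picomolar affinity, too tightly to measure directly, and glycine also keeps copper soluble and suppresses weaker sites.

Dialyse the proteins into 50 mM MOPS, 100 mM NaCl, 10 mM glycine, pH 7.4, without EDTA or reductants. Dilute a CuCl2 stock into the final dialysate, match the pH, and measure protein concentration by A280. Start with 30 µM albumin and 400 µM copper at 25 °C, using one discarded 0.4 µl injection and eighteen of 2 µl, 180 seconds apart. Lengthen the spacing if peaks tail.

Spend day one on wild type and a copper-into-buffer blank. Raise the glycine if the transition is a step, or lower it if it's too shallow. Run the mutants on day two. The fitted affinities are apparent, so compare at identical glycine concentrations or correct for copper-glycine binding. Stoichiometry somewhat below one is common with commercial albumin.

Each 300 µl loading takes about 0.6 mg, so 4 mg allows around five runs, enough for triplicates without recovery. Save the samples anyway. If needed, dialyse against 5 mM EDTA, then exhaustively against buffer, since residual EDTA will look like a tight binding site. Try this on wild type first, and check that it reproduces the original curve. Copper may also oxidize albumin's free Cys34, which EDTA won't reverse, so compare recovered and untouched protein by Ellman's assay before counting those runs as repeats.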